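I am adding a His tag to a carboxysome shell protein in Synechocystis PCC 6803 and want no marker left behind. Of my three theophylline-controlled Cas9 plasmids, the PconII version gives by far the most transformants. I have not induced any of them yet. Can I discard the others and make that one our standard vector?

Choosing now could favor the plasmid least able to edit. Low leak preserves transformants, but converting some twenty chromosome copies takes substantial induced Cas9, which PconII often fails to deliver. Use strong Ptrc, including its 5′ UTR and constant region, with tight riboswitch B. Avoid C, which leaks despite being weak. Evidence is limited, so compare your plasmids with and without 0.25 mM theophylline, including a no-Cas9 control. Look for heavy killing, and rank by fraction surviving times fraction edited. Build in PnrsB driving LVA-tagged MazF so that nickel selects plasmid-free cells afterward.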